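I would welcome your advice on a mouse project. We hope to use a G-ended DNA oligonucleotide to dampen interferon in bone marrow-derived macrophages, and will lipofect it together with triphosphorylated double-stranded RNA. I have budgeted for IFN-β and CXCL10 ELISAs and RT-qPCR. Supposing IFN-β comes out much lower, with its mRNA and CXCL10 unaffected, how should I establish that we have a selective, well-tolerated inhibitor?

A cytokine reaches the medium only after its message has been made and translated and the protein exported, and different messages can fare differently along the way. In human THP-1 cells given such RNA and the G-ended oligonucleotide imDNA, translation shuts down globally and viability falls. IFN-β is lost, yet CXCL10 keeps being made by an unknown mechanism. In your mouse macrophages this is a risk to test, and no single secreted protein can vouch for their health.

1. Add an MTT assay at 20 hours to every experiment. Include untreated cells, RNA plus your oligonucleotide, and RNA plus a T-ended control.

2. If protein falls without mRNA, test translation in those same groups, adding cycloheximide as a positive control for shutdown. At 6 hours, give 1 µg/ml puromycin for 10 minutes. Immunoblot for puromycin and normalize to total protein staining. Unchanged eIF2α or S6 phosphorylation cannot replace this measurement.

3. Run gradients only if you want to claim that CXCL10 is selectively translated. Add 100 µg/ml cycloheximide at 8 hours, ultracentrifuge cytosolic lysate through 10–50% sucrose, and record absorbance at 254 nm. Spike four fractions with 1 ng/ml Gaussia luciferase RNA for normalization, then run RT-qPCR for the endogenous transcripts. Escape appears as polysome loss, with the interferon message shifting lighter and the CXCL10 message heavier than in the control.

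Should interferon protein and mRNA fall in proportion with normal viability, start with signalling, transcription or mRNA stability. If only the protein falls and both checks are normal, examine retention, protein stability, assay interference or interferon-specific translation. If both cytokines fall with translation, treat it as general toxicity and try a lower dose or another batch. If CXCL10 holds while either check falls, stop using it as a health control and do not call the inhibitor well tolerated.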